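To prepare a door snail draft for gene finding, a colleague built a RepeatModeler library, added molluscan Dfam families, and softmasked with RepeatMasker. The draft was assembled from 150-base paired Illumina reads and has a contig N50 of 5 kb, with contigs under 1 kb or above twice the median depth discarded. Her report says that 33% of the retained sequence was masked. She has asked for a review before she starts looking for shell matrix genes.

Go ahead with the existing mask and keep the sentence as written. The concern with this workflow in snails arises when an assembly contains long satellite arrays, as large long-read assemblies can. Those arrays are poorly captured by a library of interspersed elements or by a search for short tandem units, and they call for a dedicated tandem pass.

This draft, however, was built from 150-base reads. Such reads cannot resolve long arrays, which generally collapse into short or unusually deep contigs, and both kinds were discarded. The sequence that would cause a large shortfall is therefore not in the file being masked. The usual tools suit what remains, including transposon fragments and microsatellites, so there is no reason to delay gene finding for another search.

Her wording correctly ties the 33% to the retained sequence. It should stay that way in the manuscript, because no masking program can count DNA that the assembly left out. If she adds a table of repeat classes, she should name the pipeline that assigned them.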